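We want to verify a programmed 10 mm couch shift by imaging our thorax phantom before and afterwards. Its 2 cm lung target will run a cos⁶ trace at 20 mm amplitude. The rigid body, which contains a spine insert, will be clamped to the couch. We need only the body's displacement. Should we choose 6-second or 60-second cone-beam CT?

Slippage would be the usual concern, but your clamps take care of that. The moving target does raise another issue, since short scans barely register positions that an object occupies briefly. With this trace, a 2 cm target's envelope is complete up to 10 mm amplitude, then abruptly shrinks to about 1.2 times its static volume from 15 mm. Yours will probably look like little more than a ball at exhale.

That can only mislead a measurement that uses the target's outline. Yours uses the body, which stays in one place for every projection. Take the 6-second scans, run an ordinary rigid registration on the spine and body, and compare the displacement with 10 mm.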